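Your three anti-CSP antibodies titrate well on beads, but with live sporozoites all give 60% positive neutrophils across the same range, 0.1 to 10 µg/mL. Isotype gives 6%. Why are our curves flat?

Most likely you're already on the plateau at 0.1 µg/mL. Potent anti-CSP antibodies can drive sporozoite uptake at a few ng/mL, well below where bead activity disappears, possibly because dense, repetitive native CSP captures antibody and clusters Fc receptors better. The 6% isotype signal argues that the response is specific.

I'd consider these explanations, in order:

- Antibody is saturating. Try 125, 25, 5, 1, 0.2 and 0.04 ng/mL, in medium containing carrier protein, changing tips at each step. Keep volume and parasite count fixed, since antibody can be depleted at these doses. Your higher doses may also kill sporozoites directly, so check viability at the top dose without neutrophils.
- Parasite numbers set the ceiling. At one sporozoite per neutrophil, random encounters would leave only about 63% of cells positive even with complete uptake. Try three per cell, and compare fluorescence intensity as well as percent positive.
- The incubation is long enough for weak opsonization to catch up. Compare 10 to 15 minutes with your usual time.
- You're counting attached parasites. Run a cytochalasin D control, and stain external sporozoites after uptake with a noncompeting antibody, without permeabilizing.

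Start with the lower titration of one antibody at both times, since that will probably restore the curve. The midpoint is uncertain, so shift the range as needed. Then run all three with tighter spacing around it and compare EC50s.

If the signal stays at 60% even at the lowest concentration, check for dilution carryover with antibody-free wells handled identically. If attachment dominates, score internalization by microscopy at a few concentrations.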